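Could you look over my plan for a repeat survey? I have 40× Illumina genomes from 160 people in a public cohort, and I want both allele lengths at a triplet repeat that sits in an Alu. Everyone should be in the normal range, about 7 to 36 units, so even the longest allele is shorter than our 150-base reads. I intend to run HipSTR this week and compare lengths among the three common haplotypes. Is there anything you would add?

A quick HipSTR table could make your long-allele haplotypes look too short, because it often reports only a carrier's shorter allele. Few reads span longer alleles with usable flanks. ExpansionHunter is no sure fix: either caller can conflict with long-read amplicons in roughly two thirds of such carriers, though not necessarily in the same direction. Rates at other loci are uncertain.

Use your genomes to assign SNP haplotypes and choose informative people, then order DNA for everyone you will compare. Include apparent homozygotes, since that is where missed alleles hide.

Amplify from unique flanking sequence by long-range PCR, check the products on a gel, and sequence them to around 3,000 repeat-spanning nanopore reads each. Genotype with TRGT under one repeat definition. Look through the reads whenever the gel disagrees or a long-haplotype carrier shows two short alleles.

Keep a single basecalling model throughout, as model choice can move counts however deeply you sequence. Finally, confirm a subset by fragment analysis before presenting the numbers as exact or scoring HipSTR against them.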